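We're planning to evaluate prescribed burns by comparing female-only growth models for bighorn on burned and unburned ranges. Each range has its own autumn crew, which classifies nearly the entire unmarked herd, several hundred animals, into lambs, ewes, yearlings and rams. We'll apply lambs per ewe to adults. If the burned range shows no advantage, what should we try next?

Best answer: People will suggest counting more sheep, but you already cover nearly all of them.

Notice instead that different observers decide who belongs in each denominator. When classes look alike, a rate partly measures how many wrong individuals each observer lets in.

Your crews probably record different shares of male and female yearlings as ewes, even with a place to list them. If burning yields more yearlings, that range also has more animals to mistake. Its modeled growth could be depressed further, masking a benefit, though the crews' habits could tip things either way.

Reanalyze both ranges with R = lambs / (ewes + yearlings of any sex, including unknown). Then generate female lambs as 0.5 × R × (A + 2Y), from adult and yearling females at the same census. Pooling removes the crews' disagreement about yearlings, while doubling these nonbreeders undoes the dilution, assuming that each yearling sex is encountered equally. Make both changes before comparing growth again.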